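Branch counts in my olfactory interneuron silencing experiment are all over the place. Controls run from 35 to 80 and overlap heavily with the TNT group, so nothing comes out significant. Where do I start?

Start by checking whether you're counting the same cell type each time. Many olfactory interneuron drivers label several subtypes with very different arbors, which could easily produce that range. Sort your existing controls by soma position and glomerular pattern, and if they cluster, compare within subtype or use a narrower driver.

Next, recount ten coded stacks. If your counts differ by more than about 10%, trace in 3D with a fixed minimum branch length, say 2 microns. Also plot counts against staining brightness, age, sex and batch, then standardise whichever matters.

If the spread survives, it's probably real, as antennal lobe local interneurons vary considerably between flies. With a standard deviation near 12, detecting a 20% change needs roughly 20 animals per group. Confirm TNT expression by antibody before scaling up. If your only control is inactive TNT, add a reporter-only group to that run, since the inactive toxin may shift branching slightly itself and mask a small effect.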